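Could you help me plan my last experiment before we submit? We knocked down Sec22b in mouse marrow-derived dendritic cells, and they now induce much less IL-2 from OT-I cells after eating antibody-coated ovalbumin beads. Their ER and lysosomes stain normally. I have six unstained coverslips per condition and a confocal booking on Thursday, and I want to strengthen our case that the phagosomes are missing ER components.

Spend Thursday imaging Sec22b with syntaxin 6 and insulin-regulated aminopeptidase (IRAP). Their storage endosomes can largely disappear under Sec22b shRNA while your existing stains stay normal. Simply lacking IRAP makes phagosomes mature faster and compromises cross-presentation, which could lower your IL-2.

Keep acquisition identical and unsaturated, then plot both markers against the Sec22b left in each cell. If both hold steady, this explanation is unlikely. If both dwindle, postpone your claim until you have measured maturation and phagosomal calnexin. Support for this concern is limited to one hairpin, so also arrange a rescue.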